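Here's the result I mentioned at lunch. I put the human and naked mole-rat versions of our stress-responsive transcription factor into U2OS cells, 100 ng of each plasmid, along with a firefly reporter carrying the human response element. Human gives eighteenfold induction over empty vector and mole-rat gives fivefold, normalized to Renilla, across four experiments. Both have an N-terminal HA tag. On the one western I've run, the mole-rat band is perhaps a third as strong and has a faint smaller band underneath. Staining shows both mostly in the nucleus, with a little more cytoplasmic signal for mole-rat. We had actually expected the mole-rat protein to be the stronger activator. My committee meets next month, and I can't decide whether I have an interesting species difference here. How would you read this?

I wouldn't call it a species difference in activity yet. A 3.6-fold reporter gap with roughly threefold less protein is about what equally good activators would give, although one western is too rough to correct by.

Lower expression is the likeliest explanation. The smaller band retains the N-terminal HA, so it could reflect C-terminal cleavage or mis-splicing, and a fragment lacking its localization signal could explain the cytoplasmic staining. The mole-rat protein might also work less well with human partners.

Before the meeting, I would do these in order:

1. Titrate both plasmids at 10, 30, 100 and 300 ng, keeping total DNA constant with empty vector. Plot reporter activity against full-length HA signal from matched lysates in three experiments, checking that raw Renilla stays steady. Overlapping curves point to abundance, while separate curves suggest different activity.
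2. Repeat at matched protein levels with and without the relevant stress, since your predicted advantage may appear only on induction.
3. If the mole-rat protein stays low, compare both tagged ORFs in a second vector with a different 5′ UTR, since even a shared vector can limit one coding sequence more than another. If the gap persists, run a cycloheximide chase and RT-PCR across the transcript. Faster turnover could be interesting biology, whereas mis-splicing calls for recoding.

If a difference survives, test endogenous targets and, eventually, mole-rat cells. For now, tell your committee that both proteins activate the reporter and you are testing whether abundance from these constructs explains the gap.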